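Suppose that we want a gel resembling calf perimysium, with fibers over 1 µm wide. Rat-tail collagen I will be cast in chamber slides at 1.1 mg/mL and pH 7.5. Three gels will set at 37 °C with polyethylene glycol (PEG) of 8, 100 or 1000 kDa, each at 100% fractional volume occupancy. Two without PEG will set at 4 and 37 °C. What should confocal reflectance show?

The same building block is assembling in different surroundings. Background polymers take up room, which favors association, but they also thicken the liquid, which slows encounters. Equal occupancy therefore needn't produce equal structures.

Here PEG is the background, and the outcome has to be learned by observation. Anyone predicting more nuclei and a finer mesh, or the biggest fibers from the biggest polymer, would discard the best candidate.

Expect long, thick, perimysium-like bundles with 8 kDa PEG, intermediate fibers with 100 kDa, and short microfibers with 1000 kDa, possibly because viscosity hinders assembly. The warm, uncrowded gel will be finest. Cold enlarges fibers, but falls short of 8 kDa PEG. To make the mimic, mix 2.25 mg/mL neutralized collagen 1:1 with about 400 mg/mL of 8 kDa PEG in PBS, incubate for one hour at 37 °C, and wash twice with PBS.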